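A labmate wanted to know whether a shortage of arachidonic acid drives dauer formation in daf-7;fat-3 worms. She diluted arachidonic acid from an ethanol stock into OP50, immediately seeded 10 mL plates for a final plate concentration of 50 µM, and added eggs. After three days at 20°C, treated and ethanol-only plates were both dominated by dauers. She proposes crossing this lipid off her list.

She should repeat the experiment with methyl arachidonate first. When mixed into food just before seeding, the free acid can leave dauer formation unchanged at a dose where the methyl ester reduces it, perhaps because the ester crosses membranes better. Sodium arachidonate is a doubtful substitute, since it becomes the same species as the acid in buffer. For each plate, she should mix 5 µL of 100 mM ester in ethanol into the bacteria, giving 50 µM over the agar, and match the ethanol in controls. Any negative needs uptake confirmed in washed worms.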